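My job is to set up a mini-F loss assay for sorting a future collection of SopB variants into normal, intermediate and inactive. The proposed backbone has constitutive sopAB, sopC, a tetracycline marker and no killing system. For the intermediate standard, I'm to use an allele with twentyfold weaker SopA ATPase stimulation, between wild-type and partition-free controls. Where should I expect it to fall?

I'm tempted to say near the partition-free end, but that assumes that the end result tracks the activity behind it. A process with capacity to spare won't do that. I remember that smooth muscle can keep its maximal calcium response while an inhibitor clearly lowers protein phosphorylation, probably because a small pool of kinase does the job.

Retention is my downstream response, and on this backbone the genes sit beside their centromere. In that layout a twentyfold deficit raises the tiny wild-type loss rate only about sixfold, and constitutive expression makes little difference. My standard would look almost normal, and I'd misfile milder variants altogether. I can't claim spare capacity as the mechanism, though, since that hasn't been established.

I'll therefore add a two-plasmid version, with the whole operon on low-copy pSC101 and just the centromere on the test mini-F. First I'll adjust expression until wild type fully stabilizes it, without insisting on native protein levels. Selecting only for pSC101, I should see the standard lost about a thousand times faster than wild type, around 5% per generation. I'll sample within the first fourteen generations and record both layouts.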